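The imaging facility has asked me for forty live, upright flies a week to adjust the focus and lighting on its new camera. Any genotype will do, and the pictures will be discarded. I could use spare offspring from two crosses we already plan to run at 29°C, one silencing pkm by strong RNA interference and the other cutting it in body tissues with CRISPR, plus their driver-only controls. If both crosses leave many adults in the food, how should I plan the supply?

I should expect losses, since both of these treatments against pkm do leave Drosophila adults stuck in their food. That match causes trouble when someone takes it to mean that movement requires pkm, because flies inheriting a disabled gene do not get stuck. If I were making a claim about the gene, I would need sequenced null mutants raised beside the crosses.

But the facility will use these flies only to set up a camera. A fly that cannot stand is equally useless for that whatever put it in the food, and no conclusion about pkm will come from the pictures. All I need is the yield.

I will count the spare upright adults that each kind of vial gives per week, under the conditions we normally use. Dividing forty by that number and rounding up tells me how many vials to draw on, and I will add a couple for a margin. I will fill the order from whichever vials yield best, starting with the driver-only controls.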